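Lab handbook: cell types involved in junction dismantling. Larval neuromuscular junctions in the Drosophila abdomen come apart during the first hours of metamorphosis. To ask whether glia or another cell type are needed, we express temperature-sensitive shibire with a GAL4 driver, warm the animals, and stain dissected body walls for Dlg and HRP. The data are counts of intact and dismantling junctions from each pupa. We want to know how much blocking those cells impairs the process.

1. Start three crosses on the same day: driver × UAS-shibire, driver × background strain, and UAS-shibire × background strain. Never defer the driver-only cross, even if other tissues must wait. By itself, repo-GAL4 can arrest half or more of junctions postsynaptically while UAS-only pupae appear nearly normal, so omitting it can make background look like a glial requirement.

2. Test a second driver alone early, such as Gliotactin-GAL4 for glia. You may need a replacement, and any driver could have its own baseline.

3. Rear everything at 18°C and transfer white prepupae to 29°C together, because temperature affects developmental speed as well as shibire.

4. At 7 h, examine muscle 4 in segment A3. Record postsynaptic arrest when Dlg surrounds boutons continuously without filopodia. Record presynaptic arrest when HRP reveals at least two distinct, linked boutons. Keep separate tallies, because the two baselines can differ.

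5. Compute excess arrest as the experimental proportion minus the higher control proportion. Bootstrap whole animals for the confidence interval, since junctions within a pupa are not independent. The answer measures added arrest and does not give the share of dismantling those cells perform.

6. Backcross or replace a driver whose baseline is high. Arrest cannot exceed 100%, so larger samples cannot restore the lost range. Always use your own baseline, because the evidence comes from a single laboratory and the cause is unknown. A value near zero removes the concern.

7. Confirm the effect with an independent, low-baseline driver, and inspect developmental landmarks, because a generally delayed pupa also keeps its junctions longer.

8. Image glial processes at 2-5 h, before most have withdrawn. Lingering processes can accompany arrest in driver-only animals, so they do not prove that shibire acted. Even a confirmed excess of arrest does not establish engulfment.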